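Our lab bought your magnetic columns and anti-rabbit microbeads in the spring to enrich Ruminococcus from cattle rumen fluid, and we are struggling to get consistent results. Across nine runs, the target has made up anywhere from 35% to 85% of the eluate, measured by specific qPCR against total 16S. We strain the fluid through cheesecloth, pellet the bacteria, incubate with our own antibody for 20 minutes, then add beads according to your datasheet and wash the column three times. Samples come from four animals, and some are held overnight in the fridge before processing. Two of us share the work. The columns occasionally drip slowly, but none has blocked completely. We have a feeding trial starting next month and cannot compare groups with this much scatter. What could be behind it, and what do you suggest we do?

My best bet is that starting abundance and attached plant debris vary between samples. Ruminococci cling to fibre, so capturing them also brings down particles carrying other bacteria, which would fit the slow dripping. Overnight storage comes next, since it can alter cell surfaces and lyse some species, followed by differences in handling.

First, tabulate your nine runs by animal, storage, operator and flow, adding input abundance if you have it. Then split one fresh sample and have both people process duplicates that day and after refrigeration. Run qPCR on input, flow-through and eluate. Agreement throughout points to differences between samples, while a storage or operator effect tells you what to standardise.

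For the next prep, detach cells by vortexing in cold buffer with 0.1% methylcellulose, spin at about 300 g for five minutes, and filter the supernatant through 20 to 30 µm mesh. Check the discarded pellet for target loss. Load a fixed cell number, wash out free antibody before adding beads, and degas the buffer. If purity still varies, pass the eluate over a second column. Contaminants that survive this may be stuck to the target itself, so try releasing them with 0.25% trypsin-EDTA for 15 minutes at 37 °C between bead binding and loading. Compare purity and recovery with an untreated half, since your antigen may be trypsin-sensitive.

For the trial, measure abundance by qPCR on unenriched samples, because enrichment distorts group differences. Use enriched cells for downstream characterisation, keep holding times identical, and balance treatment groups across operators.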